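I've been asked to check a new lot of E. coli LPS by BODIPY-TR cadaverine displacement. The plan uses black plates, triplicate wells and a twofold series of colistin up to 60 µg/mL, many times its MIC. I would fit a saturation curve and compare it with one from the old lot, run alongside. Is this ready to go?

I'm pushing a molecule with a fatty tail to high concentration and trusting the signal to level off. Such molecules can gather into clusters that give less signal. In NMR, for instance, a folded protein that clumps loses the peaks from its core.

For that to spoil my fit, the titrant would have to put released probe somewhere it shines less. Long-tailed monoamines probably do so by forming mixed micelles with LPS. Their signal can fall from about twice the MIC, even below their critical micelle concentration, so I would start those at one eighth to one times the MIC.

But my titrant is colistin, which doesn't show that decline and is used in excess to define the full response. I'll run the series up to 60 µg/mL as written and fit both curves through their plateaus.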